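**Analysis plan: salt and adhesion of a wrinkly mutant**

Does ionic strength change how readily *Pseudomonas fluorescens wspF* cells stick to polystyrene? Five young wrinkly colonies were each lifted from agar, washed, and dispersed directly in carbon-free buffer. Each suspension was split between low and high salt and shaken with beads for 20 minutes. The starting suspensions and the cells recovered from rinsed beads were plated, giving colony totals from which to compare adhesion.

Wrinkly cultures can acquire a substantial smooth minority when they grow through a shaken overnight and a further day with beads. The likely explanation is that suppressor mutants, freed from making excess matrix, outgrow their parents over many generations. Such designs require separate counts of each colony type going in and coming out.

Here the cells went straight from wrinkly colonies into buffer without a carbon source, and contact lasted 20 minutes. There was no liquid growth during which smooth variants could take over. The analysis will therefore use the colony totals in the standard way.

1. Obtain attached colony-forming units (CFU) by multiplying the count by the dilution factor and by the ratio of recovery volume to plated volume.
2. Divide attached CFU by the CFU added to that tube to obtain the proportion adhering.
3. Take the logarithm of the high-salt proportion divided by the low-salt proportion for each suspension.
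4. Average the five values, calculate a 95% t interval, and convert back to a ratio.

A ratio above one will indicate greater recoverable attachment in high salt.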